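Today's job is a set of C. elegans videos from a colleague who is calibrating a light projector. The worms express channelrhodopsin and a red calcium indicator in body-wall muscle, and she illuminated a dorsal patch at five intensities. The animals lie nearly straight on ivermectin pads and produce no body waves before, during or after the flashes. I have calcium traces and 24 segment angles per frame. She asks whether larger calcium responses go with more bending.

My first thought is to add up the absolute angles. Is there anything that sum could conceal? It misleads in crawling animals, whose posture contains both rhythmic undulation and turning. Those tend to trade off, so a gain in one can disappear against a loss in the other. For crawlers, I would reconstruct the wave from the first two principal components of posture and measure the remainder separately.

These worms, however, make no waves at any point. There is no undulation to weaken when the illuminated patch contracts, so the sum measures just what she cares about. Splitting a local bend into crawling components would add nothing useful.

I'll calculate B = Σ|θᵢ| from the angles in each frame and subtract its mean over the second before each flash. Then I'll plot the rise in B against the calcium response, fit a slope for each worm, and summarize the slopes across animals. I'll also look over the most strongly bent frames for skeleton errors. Ordinary total bending will do for this job.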